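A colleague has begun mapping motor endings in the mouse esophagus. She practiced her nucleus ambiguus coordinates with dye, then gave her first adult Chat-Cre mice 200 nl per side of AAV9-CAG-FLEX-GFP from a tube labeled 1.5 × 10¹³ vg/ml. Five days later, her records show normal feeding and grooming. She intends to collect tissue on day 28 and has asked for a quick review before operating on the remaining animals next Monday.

**Review:** Postpone Monday's surgeries. AAV in the ventrolateral medulla has been reported to cause abrupt toxicity after two to three weeks, so health on day five cannot show that these mice will reach day 28. The mechanism is unknown, but local circuits control swallowing, breathing and blood pressure. Tell the veterinary staff about the animals already injected and examine them daily. For the rest, proceed as follows.

1. Dilute the stock tenfold, adding 1 µl to 9 µl of cold sterile PBS to obtain 1.5 × 10¹² vg/ml. This is the most important change.
2. Deliver 50 nl at each of three sites roughly 300 µm apart rostrocaudally, waiting five minutes before each withdrawal. Start on one side and see whether coverage is adequate.
3. Record the dose as vg = titer (vg/ml) × volume (nl) × 10⁻⁶. The revised plan gives 2.25 × 10⁸ vg per side, whereas the original gave 3 × 10⁹.
4. Set humane endpoints, then take a small pilot through all four weeks. Check weight, breathing and activity every day, particularly from week two. Lower the dose if animals decline late, and repeat the pilot for any new vector or lot.
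5. Perfuse at three to four weeks. Immunostain sections for GFP, add PGP9.5 to reveal nerves and ganglia, and quench autofluorescence with 0.1% Sudan Black. If endings are faint, improve the staining before adding virus.
6. Verify GFP in ChAT-positive ambiguus neurons. It should be absent from Cre-negative controls and from the dorsal motor nucleus of the vagus, another source of esophageal fibers.

The toxicity is a practical observation with no established threshold. This dose range is reported to label axons in cardiac ganglia, so her pilot must also establish that it reveals esophageal endings.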